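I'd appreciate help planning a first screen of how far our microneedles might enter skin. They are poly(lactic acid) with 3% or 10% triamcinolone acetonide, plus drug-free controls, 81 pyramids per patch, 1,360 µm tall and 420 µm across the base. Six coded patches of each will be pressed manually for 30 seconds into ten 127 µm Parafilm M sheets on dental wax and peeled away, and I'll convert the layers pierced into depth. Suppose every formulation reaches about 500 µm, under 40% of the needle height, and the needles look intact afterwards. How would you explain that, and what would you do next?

Let's start with what 500 µm means: we pierced four sheets but not the fifth. A thumb supplying roughly 20–40 N gives each of 81 needles only 0.25–0.5 N, and resistance rises as the widening pyramids wedge in and the stack deflects.

Does Parafilm's difference from skin cancel? Between formulations it largely does, because identical shapes meet the same material. Against skin it doesn't, since skin has a tough surface over hydrated, mobile tissue. That could plausibly shift depth by a layer or two, but we would need a several-fold overestimate before the needles failed to cross a roughly 100 µm epidermis.

Could drug loading soften the needles, with hand pressure hiding the difference? Small effects could fit within our 127 µm steps, but intact tips and matching drug-free controls argue against substantial weakening.

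We should read this as ordinary partial insertion, limited by geometry, force and the stack's resistance, with no detectable penalty from the drug. Next we would apply roughly 10, 20 and 40 N with a texture analyser and count holes per layer, expecting depth to rise similarly for all three formulations. We would then confirm depth in excised skin by optical coherence tomography or sectioning before redesigning anything.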